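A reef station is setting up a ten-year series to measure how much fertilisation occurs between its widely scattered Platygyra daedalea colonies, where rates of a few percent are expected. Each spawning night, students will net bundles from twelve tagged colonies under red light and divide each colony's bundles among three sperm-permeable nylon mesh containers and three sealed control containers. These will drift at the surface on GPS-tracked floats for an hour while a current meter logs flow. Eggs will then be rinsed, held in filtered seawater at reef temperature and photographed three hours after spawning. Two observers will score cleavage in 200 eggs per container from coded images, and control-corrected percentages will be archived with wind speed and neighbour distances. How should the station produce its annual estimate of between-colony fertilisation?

Cleavage shows that an egg has begun developing, but it does not identify whose sperm fertilised it. Platygyra daedalea is a hermaphrodite whose bundles contain both eggs and sperm, so every container starts with its own sperm supply. Even if self-fertilisation is uncommon, it could match or exceed the few percent you expect from neighbours.

The sealed controls appear to cover this, but subtraction only works if selfing is equal in both container types. Sealed containers hold eggs in concentrated self sperm for the whole hour, whereas mesh that admits foreign sperm also lets self sperm wash away. The controls could therefore overstate selfing and erase real outcrossing. Alternatively, oxygen depletion in sealed containers could suppress development, leaving a positive difference even if no foreign sperm arrived. Because washout depends on water movement, this error could track wind and current and resemble an ecological trend.

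Other concerns are less serious. Three hours should allow early cleavage to show at reef temperature, and rinsing limits later fertilisation. Fragmented eggs can resemble embryos, although regular cleavage is usually distinguishable in photographs. However, neither careful scoring nor flow records can establish paternity, and archived percentages could not be repaired afterwards.

I am fairly confident that control subtraction risks an error as large as the signal, so I would replace it with parentage testing. Genotype the twelve colonies and the cleaved embryos from their mesh containers, rearing these only as long as needed for reliable DNA typing and recording losses, since selfed embryos may die sooner. For each container, multiply the cleavage fraction by the fraction of embryos carrying non-maternal alleles at several loci. Average within colonies, then across colonies and spawning nights, and report this as annual between-colony fertilisation during a one-hour contained drift.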